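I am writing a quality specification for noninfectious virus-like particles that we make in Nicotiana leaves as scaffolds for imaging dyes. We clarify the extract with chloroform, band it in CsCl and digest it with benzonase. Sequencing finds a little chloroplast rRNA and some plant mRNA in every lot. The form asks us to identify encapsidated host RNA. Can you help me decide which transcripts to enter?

Hold off until you have purified leaves that make no particles, since plant RNA may survive all three treatments without being encapsidated. Process equal masses of empty-vector and producing leaves identically, preferably in independent triplicates. Sample the control gradient exactly where the particles would band, even if it looks blank. Sequence both and divide particle counts per million by control counts per million. Shortlist transcripts enriched at least eightfold with edgeR adjusted p below 0.01, pending proof of enclosure. Enter the others as residual RNA not distinguishable from process background.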